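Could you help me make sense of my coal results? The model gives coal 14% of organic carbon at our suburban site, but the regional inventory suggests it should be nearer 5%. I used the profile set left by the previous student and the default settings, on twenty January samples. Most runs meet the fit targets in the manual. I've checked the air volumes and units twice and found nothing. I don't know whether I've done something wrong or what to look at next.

You may well have done nothing wrong. Inventories are usually annual and regional, so 14% at one suburban site in the heating season can be compatible with 5%, and household coal is often undercounted. Check that the inventory figure refers to OC rather than PM2.5, and ask for January emissions. Also check whether your 14% is a share of measured or apportioned OC, since the latter gives a higher figure.

The main modelling suspect is the inherited coal profile. Marker to OC ratios differ greatly between household stoves and industrial boilers, so the wrong profile can fit well and still shift the answer severalfold. Find its original paper, then rerun five samples with two or three alternatives suited to local coal and appliances.

Next, look at the MPIN matrix in the output, which shows which species drive each source. Picene controlling coal is reassuring. If hopanes or general PAHs dominate, coal may be absorbing traffic or wood smoke, so check the collinearity diagnostics and try alternative profiles for those. If natural gas or LPG is burned locally but missing from your set, add a gas profile and see whether coal falls. Gas emits little OC but can be rich in PAHs, so leaving it out can inflate coal while the fit still looks fine. Picene rising on cold days, or with arsenic if you have it, would support a real contribution.

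If coal stays around 10 to 18%, report it as a January result for that site. If it swings widely, report the range and name the profiles as the main uncertainty. Don't tune it to match the inventory.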